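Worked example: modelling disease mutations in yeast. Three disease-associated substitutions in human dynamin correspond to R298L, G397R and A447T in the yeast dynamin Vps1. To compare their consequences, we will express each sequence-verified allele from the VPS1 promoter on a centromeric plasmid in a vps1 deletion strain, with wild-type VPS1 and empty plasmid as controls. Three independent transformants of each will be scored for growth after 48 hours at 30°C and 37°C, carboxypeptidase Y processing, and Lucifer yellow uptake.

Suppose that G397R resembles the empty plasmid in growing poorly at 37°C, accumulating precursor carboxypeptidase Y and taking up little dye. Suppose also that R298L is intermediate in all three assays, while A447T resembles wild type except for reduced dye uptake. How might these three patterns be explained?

The three assays place different demands on Vps1. Carboxypeptidase Y normally matures with a half-time of roughly 5–10 minutes, against a doubling time of roughly 90 minutes, so little precursor is present unless sorting is disturbed. Endocytic scission occupies only seconds, so slower assembly could impair it while leaving enough capacity for vacuolar sorting.

Plasmid dosage could conceivably create differences between alleles. However, centromeric plasmids are held at roughly one to a few copies and lost at around a few percent per division or less. Under selection, this leaves a small minority of deficient cells in every strain, including the wild-type control, which is far too few to mimic a null or a consistent intermediate phenotype.

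Saturation deserves more thought. Forty-eight hours allows roughly 20–30 doublings, so a strain growing 10–20% more slowly could catch up as growth plateaus. That might hide a slight A447T growth defect, but would not explain its normal carboxypeptidase Y processing. Dye uptake is nonsaturable and removes a negligible fraction of the external supply, so depletion will not distort that comparison.

The patterns therefore support three different consequences. G397R behaves as a loss-of-function allele, through either inactive or unstable protein, which an immunoblot would distinguish. R298L retains partial function across the pathways tested. A447T preferentially impairs endocytosis, either by disturbing an interaction needed at the plasma membrane or because endocytosis is more sensitive to a mild general defect. Its normal growth and processing show that substantial Vps1 activity remains.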